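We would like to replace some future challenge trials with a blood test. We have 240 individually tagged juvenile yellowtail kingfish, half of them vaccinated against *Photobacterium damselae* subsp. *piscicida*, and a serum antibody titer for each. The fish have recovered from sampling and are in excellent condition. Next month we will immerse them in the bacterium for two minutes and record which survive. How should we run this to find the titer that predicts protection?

What catches my eye is that fish with undamaged skin will get only two minutes of exposure. This organism seems to penetrate intact kingfish poorly, so expect low, uneven mortality even at 10⁷ CFU/mL. Many fish with low titers would survive simply because they were never infected, making your cutoff meaningless. Adjusting the concentration is unlikely to fix that. Give every fish the same small entry wound, so that mortality depends on dose.

1. Confirm that your approval includes wounding, and that tag sites have had two to three weeks to heal.
2. Three weeks or so beforehand, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in spare unvaccinated fish from this cohort. Use about 20 wounded fish per concentration over two tanks, plus intact comparators. Evidence for wounding is narrow and does not extend to measuring vaccine protection, so check it with your isolate.
3. Verify that mortality rises with dose in both tanks, and pick the concentration giving 60–80%, probably 10⁶–10⁷ CFU/mL.
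4. On the day, have someone blind to group and titer anesthetize each fish and make one 1–2 mm scalpel cut on its tail.
5. Promptly immerse the fish for two minutes in aerated seawater at that concentration, confirmed by plate count.
6. Divide both groups equally among all tanks at about 22°C, noting accidental injuries. Sharing balances tank effects, and uninjured fish seldom acquire the infection from others. Because fresh cuts could change that, keep wounded, sterile-bath controls in those tanks and on separate water.
7. Euthanize moribund fish, counting them as deaths, and test them and the survivors by kidney culture and PCR.
8. Calculate relative percent survival as 100 × (1 − vaccinated mortality/control mortality). Then fit a logistic regression of survival on log titer, accounting for tank and vaccination group.

Treat any cutoff as provisional. It describes protection once bacteria are past the skin and may miss immunity acting at the surface.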